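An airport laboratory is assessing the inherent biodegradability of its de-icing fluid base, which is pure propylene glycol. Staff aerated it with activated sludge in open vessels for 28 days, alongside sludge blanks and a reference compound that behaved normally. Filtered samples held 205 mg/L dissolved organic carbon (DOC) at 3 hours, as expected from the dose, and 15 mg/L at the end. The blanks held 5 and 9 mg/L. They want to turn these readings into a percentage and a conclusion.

The usual approach treats lost DOC as degraded carbon, and its flaw is that carbon can leave solution in other ways. A balance shows when that matters:

DOC lost = carbon respired + carbon built into cells + carbon sorbed + carbon evaporated.

The first two terms are biodegradation. The third can be large for polymers and other sorbing chemicals, whose breakdown products may attach to sludge or glass long after a clean 3-hour sample. Such substances need oxygen uptake and DOC measured in the same sealed bottles.

Here the only substance is propylene glycol. It is small, uncharged and miscible with water, and it breaks down into ordinary metabolites that cells consume. Neither it nor its products sorb appreciably, and it barely evaporates from dilute solution. The last two terms therefore drop out, leaving the standard calculation:

Degradation = 100 × [1 − (final test − final blank)/(3-hour test − 3-hour blank)].

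Substituting gives 100 × (1 − 6/200) = 97%. The laboratory can report inherent biodegradability from these readings, with no need for added respirometry.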